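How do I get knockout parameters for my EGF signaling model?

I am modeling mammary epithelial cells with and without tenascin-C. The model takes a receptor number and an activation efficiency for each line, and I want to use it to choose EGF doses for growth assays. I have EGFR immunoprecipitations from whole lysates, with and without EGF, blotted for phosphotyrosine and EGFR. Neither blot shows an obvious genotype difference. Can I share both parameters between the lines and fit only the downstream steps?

The standard shortcut takes receptor number from total EGFR and efficiency from phospho/total. Its weakness is that both count internal receptors that added EGF cannot reach. Losing a matrix protein can change the surface pool without changing the total. A smaller pool with stronger activation could produce your blots, leaving both shared parameters wrong.

Get the surface measurement before fitting:

1. Plate vehicle, EGF and surface-labeling dishes together for each line, in several independent experiments.
2. Immunoprecipitate EGFR from the vehicle and EGF dishes. Divide phosphotyrosine by precipitated EGFR and subtract vehicle to get R.
3. Keep the labeling dishes free of EGF, which drives internalization. Treat the intact cells with membrane-impermeable biotin on ice, quench, lyse, save some input and capture the rest with streptavidin.
4. Divide captured EGFR by a surface loading control, such as transferrin receptor, to get S. Measure total EGFR in the input to get T. Probe the capture for ErbB2 as well, since partner availability could affect activation.
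5. Verify that capture requires biotin, that it excludes cytosolic proteins, and that the loading control is similar in both lines.
6. Divide R, S and T by their wild-type values from the same experiment. Compute R × T/S for every replicate and then take the mean.
7. Report R, S and R × T/S. Use S to scale accessible receptor number and R × T/S as a starting estimate of relative efficiency.

If all three are close to one, sharing the parameters is reasonable. If they differ, re-express tenascin-C and see whether they return.

The corrected value assumes phosphorylation scales with the initial surface pool, so do not treat it as a measured rate constant. The approach rests on limited culture work with another receptor, and your own labeling must establish whether EGFR shifts. Finally, test the predicted doses on cells, because growth may follow overall phosphorylation more closely.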